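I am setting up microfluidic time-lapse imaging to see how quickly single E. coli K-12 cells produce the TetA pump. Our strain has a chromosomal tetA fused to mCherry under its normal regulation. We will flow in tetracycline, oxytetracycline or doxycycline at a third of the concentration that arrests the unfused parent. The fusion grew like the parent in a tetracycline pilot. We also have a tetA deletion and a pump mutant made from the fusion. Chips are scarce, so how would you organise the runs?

Spend your first chips finding out how well the fusion protects against each of the three drugs. A tag can leave resistance to one compound untouched while reducing it eightfold for a near relative. With a loss that large, your planned dose would arrest the cells, and dim fluorescence would look like poor induction. Evidence for such uneven effects is narrow and cannot predict your fusion's behaviour, so check directly.

1. Run parent, fusion and deletion in parallel on every drug. Define the arrest concentration as the lowest that stops sustained elongation after a fixed time. Save channels by giving each strain its own range, keeping all three drugs.

2. Expect the fusion to match or fall below the parent. Ideally, cover twofold steps from the deletion's arrest concentration to twice the parent's. If that will not fit, centre about fourfold below the parent and reach at least 32-fold below.

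3. For each drug, divide the parent's value by the fusion's to obtain the loss. Divide the fusion's by the deletion's to obtain retained protection. Repeat any one-step difference before trusting it.

4. Keep the fusion if it remains well above the deletion on all three drugs, even if it falls short of the parent. An eightfold margin is encouraging, though it is not a validated cutoff. Rebuild the fusion if it approaches the deletion or if you need native pumping activity.

5. Set imaging doses from the fusion's own arrest concentrations. Pilot a series for each drug, recording elongation and fluorescence together. Include doses of a few percent and below, because expression may peak well before growth suffers.

6. Use the fusion as the reference for your mutant, and report the cost of mCherry drug by drug.

A weakened pump may also shift the induction curve. Before describing the dose response as native, check tetA transcripts in the unfused parent.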